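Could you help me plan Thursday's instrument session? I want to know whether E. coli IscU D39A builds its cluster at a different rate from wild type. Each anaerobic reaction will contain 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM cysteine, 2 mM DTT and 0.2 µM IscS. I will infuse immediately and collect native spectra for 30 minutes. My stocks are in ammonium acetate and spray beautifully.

First, exchange the proteins into oxygen-free 200 mM ammonium formate, pH 8.0. Acetate suppresses IscS-driven assembly, which could hide your mutation's effect despite excellent spectra.

Before Thursday, measure formate's own, milder inhibition. Run your recipe for both IscU forms in sealed anaerobic cuvettes, using formate alongside 50 mM Tris, 150 mM NaCl, pH 8.0. Take the ratio of initial slopes at 456 nm, and check that mutant and wild type rank consistently.

On Thursday, infuse fresh formate reactions and compare their progress with the optical curves. Quote the rates as specific to formate.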